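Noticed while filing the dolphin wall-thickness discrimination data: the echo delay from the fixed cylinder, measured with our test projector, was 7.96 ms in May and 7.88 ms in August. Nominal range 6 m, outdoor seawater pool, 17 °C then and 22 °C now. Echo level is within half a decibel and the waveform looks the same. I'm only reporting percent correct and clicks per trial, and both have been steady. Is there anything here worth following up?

No, that's what the warmer water should do. Going from 17 to 22 °C raises sound speed in seawater from about 1513 to 1527 m/s, which shortens a 12 m round trip by roughly 0.07 ms. You measured 0.08 ms, which agrees within rounding, and both delays put the cylinder at about 6.02 m.

With echo level, waveform and performance all steady, your percent correct and clicks per trial can stand as they are. Note the two temperatures beside the delays and carry on filing.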